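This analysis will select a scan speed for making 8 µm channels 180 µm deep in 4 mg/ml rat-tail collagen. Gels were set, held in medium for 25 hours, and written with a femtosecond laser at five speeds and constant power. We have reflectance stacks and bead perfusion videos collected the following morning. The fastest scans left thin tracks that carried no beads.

We will treat the thin tracks as underdosed and perform an ordinary calibration. Closure after bubble collapse would confound that reading if the collagen had been written just after setting. These gels had already spent 25 hours in medium, long enough for this preparation to support a lumen, and were imaged well after the gas would have cleared. We will therefore plot diameter against power divided by scan speed, locate the cavitation threshold, and choose a speed that reliably gives bead-carrying channels near 8 µm. The casting schedule will stay as it is.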